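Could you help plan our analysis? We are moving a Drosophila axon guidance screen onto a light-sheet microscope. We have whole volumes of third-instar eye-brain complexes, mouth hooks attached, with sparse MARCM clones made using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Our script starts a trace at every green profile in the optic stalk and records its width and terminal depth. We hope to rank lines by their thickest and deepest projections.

Change where the traces start. Bolwig's nerve is likely to be GFP-positive regardless of Tub-Gal80, so seeding in the stalk will capture it in each hemisphere. Being a bundle that passes the lamina, it could dominate both rankings.

1. Image unshocked animals of the screening genotype first. Expect a single green tract in clone-free volumes. Support for this is only qualitative, so verify it with your Gal80 insertion.
2. Annotate that tract in every volume, from the mouth hooks across the disc to the larval optic neuropil, and remove it from the measurements.
3. Seed traces only from green cell bodies inside the eye disc. Manually review any that touch the nerve, since the software may jump onto it.
4. Require zero retained traces from volumes with unlabeled discs.
5. Flag possible Gal80 loss when the entire photoreceptor field is bright. Flag a missing nerve for checks of damage, imaging coverage and transgenes.
6. Rank lines against identically processed wild-type clones, using cell-type markers. R8 normally reaches the medulla, as do a few R2-R5 axons beside the nerve.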